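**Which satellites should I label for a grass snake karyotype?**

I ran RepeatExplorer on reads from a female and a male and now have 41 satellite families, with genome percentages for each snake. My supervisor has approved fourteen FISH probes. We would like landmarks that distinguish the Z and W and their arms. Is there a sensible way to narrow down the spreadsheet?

Most people would sort by female/male ratio and label the top fourteen. That discards good landmarks, because the ratio is (female autosomal amount + Z + W) / (male autosomal amount + 2Z). Plenty of autosomal copies will flatten it despite a bright W band. A repeat sitting at the tip of Z and the middle of W can also score 1. Meanwhile, your winner might just be an autosomal array that differs between two snakes, and such arrays are big enough to survive read-count filters.

Cap the biased group at seven. Accept normalized ratios of 2 or more, ratios under 0.75, and families without male reads, working down by abundance in each direction. Don't delete tiny, strongly female-biased families, as they can be W-specific.

For the other places, ignore the ratio. After any known from other snakes' sex chromosomes or sharing an rDNA supercluster, pick your largest tandem families plus some around 0.1–0.25% of the genome.

Nobody has established the best split. Check band positions in several snakes of both sexes before trusting any landmark.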